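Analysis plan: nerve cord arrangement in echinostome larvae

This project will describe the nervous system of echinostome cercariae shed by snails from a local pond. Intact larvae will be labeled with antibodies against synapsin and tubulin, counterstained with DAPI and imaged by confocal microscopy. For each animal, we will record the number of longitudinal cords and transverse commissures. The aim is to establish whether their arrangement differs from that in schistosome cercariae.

Preparation. Counts will come from larvae never exposed to protease. We will fix them in 4% formaldehyde for 2 hours, rinse them, and permeabilize them with 1% SDS in PBS for 20 minutes. Synapsin will be detected with the monoclonal raised against the Drosophila protein.

Rationale. Routine Proteinase K treatment could create a false anatomical difference. In schistosome cercariae it compromises synapsin detection, and even light digestion often removes neural tubulin labeling while sparing the excretory cilia. An apparently missing commissure could therefore reflect a destroyed epitope.

Scoring. A specimen will qualify only if its cephalic neuropil is distinct within the surrounding nuclei. Fluorescent flame cells will not count as proof of adequate staining. Faint batches will be repeated with tyramide amplification, still without enzyme.

Uncertainty. Support for this preparation is qualitative, and its transfer to echinostomes is an assumption. Before scoring begins, we will split one collection, digest half with 2 µg/mL Proteinase K for 5 minutes, and assess neuropil, cords and flame cells separately in both halves. We will revise the preparation only if the nerves themselves benefit.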